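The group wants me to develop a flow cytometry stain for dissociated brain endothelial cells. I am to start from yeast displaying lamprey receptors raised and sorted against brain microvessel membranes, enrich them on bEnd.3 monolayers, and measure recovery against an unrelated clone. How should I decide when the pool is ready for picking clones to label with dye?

My stain must bind the cell itself. These pools can start out favoring matrix about threefold, and an unrelated clone on cells won't warn me.

From round one onward, I'll give the yeast two hours at 4°C on decellularized bEnd.3 matrix, then pan only the unbound fraction on live cells. Every round, I'll calculate recovered over applied for both surfaces. This sequence can reverse the preference, though its advantage over cell panning alone is untested. I'll pick clones for labeling when cell recovery is well ahead of matrix recovery.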